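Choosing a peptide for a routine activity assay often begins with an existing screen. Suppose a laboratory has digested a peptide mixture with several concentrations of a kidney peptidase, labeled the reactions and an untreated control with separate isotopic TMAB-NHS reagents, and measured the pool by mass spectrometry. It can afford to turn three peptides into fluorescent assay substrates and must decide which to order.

The usual choice is the three most depleted peptides, but depletion can also occur during labeling. Contaminants in individual TMAB-NHS preparations can iodinate Tyr and His or cyanylate Cys, lowering one channel without any cleavage. The laboratory could pay for a substrate that its enzyme barely cuts.

Before ranking, search for one or two iodines on Tyr and His (+125.897 or +251.793 Da) and for cyanylated Cys (+24.995 Da). Then strike out all candidates containing any of these residues, even where no side product was found. Deleting only modified entries leaves the distorted measurement, that of the unmodified peptide, in the ranking.

Score the remainder as 1 − enzyme intensity / control intensity. Choose peptides that reach at least 60% at the top concentration, respond consistently to dose, and hold up when tags are swapped.

Batches may differ, so excluded candidates can return if identical untreated aliquots give equal signals with every tag and negligible side products. Otherwise, test a promising one as an unlabeled synthetic peptide before commissioning its fluorescent version.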